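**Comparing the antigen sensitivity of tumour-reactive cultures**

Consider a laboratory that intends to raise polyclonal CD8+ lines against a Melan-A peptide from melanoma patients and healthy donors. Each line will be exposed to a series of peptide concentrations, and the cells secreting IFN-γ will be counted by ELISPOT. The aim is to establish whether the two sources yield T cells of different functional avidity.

An EC50 locates the middle of a dose-response curve, and two mixed populations can agree there while differing near the bottom. CD4+ lines specific for the HIV peptide Gag293 are an example. Those from controllers and treated patients have similar EC50s, but controller lines often remain active at doses some thirtyfold below the midpoint, where the others rarely respond. The probable cause is a small subset with high TCR avidity, outnumbered by the cells that set the EC50. The pattern does not appear with every peptide and has not been established for CD8+ lines, so the Melan-A curves must be examined directly.

Begin with serial dilutions from 4 µM to about 10 pM, together with several wells without peptide for each line. The series is long enough when all lines have returned to background before the final dilution. Extend it if any line is still positive there.

Fit the usual sigmoid to obtain EC50. Then read a second value from the counts themselves, namely the lowest concentration that gives at least twice background. Confirm that patients and healthy donors have comparable backgrounds, since a higher background raises the threshold a line must meet.

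This endpoint needs one further check, because a line with a large response at high doses stays above threshold further down the series. A lower endpoint alone therefore does not prove greater avidity. For every line and dose, calculate:

scaled response = (spots − background) / (top response − background)

Plot the scaled curves of all the lines in both groups and compare their low-dose portions. Where the groups still separate, report that difference together with EC50. Where the curves coincide, retain EC50 as the measure of avidity and present response size as a separate result.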